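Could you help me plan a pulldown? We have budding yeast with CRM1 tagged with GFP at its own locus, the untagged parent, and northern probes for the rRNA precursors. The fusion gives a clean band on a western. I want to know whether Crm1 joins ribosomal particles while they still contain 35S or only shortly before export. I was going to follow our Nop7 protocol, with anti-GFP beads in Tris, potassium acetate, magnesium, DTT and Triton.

Change the buffer first. Yours suits assembly factors, but it can leave every pre-rRNA at background with Crm1, including 35S.

Make 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM sodium vanadate, plus protease inhibitors. Adopt all of it, since the decisive ingredient is unknown. You need no added Ran.

1. Chill both strains for five minutes with 0.1 mg/ml cycloheximide.
2. Lyse in 20 mM HEPES (pH 7.5), 10 mM KCl, 2.5 mM MgCl2, 1 mM EGTA, 1 mM DTT and 0.1 mg/ml cycloheximide.
3. Combine 15 A260 units of cleared extract in 250 µl with 500 µl phosphate buffer, adding RNase inhibitor and NP-40 Alternative (0.2% final).
4. Bind to 25 µl beads for two hours at 4°C.
5. Wash four times in phosphate buffer with 0.2% NP-40.
6. Blot one fifth for bait and extract RNA from the remainder.

Expect 35S, 27S, 20S and 25S above the untagged control. If the known pre-40S and pre-60S cargoes are missing, absent 35S tells you nothing. Support for this recipe is limited, so try both buffers on one extract.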